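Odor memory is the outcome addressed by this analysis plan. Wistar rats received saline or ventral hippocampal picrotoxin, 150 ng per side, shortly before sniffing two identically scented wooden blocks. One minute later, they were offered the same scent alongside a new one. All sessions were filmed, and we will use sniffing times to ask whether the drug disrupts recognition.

Score every film for shakes, twitching and convulsions, and compare initial sniffing between treatments, before interpreting preference. This dose, and even 100 ng, can elicit seizure signs in most unstressed rats and curtail sampling, making apparent forgetting ambiguous. Reports differ among laboratories, so verify this in our cohort.

If either occurs, report confounded novelty preference, test whether the deficit tracks it, and pilot lower doses. Assess hippocampal dependence with counterbalanced muscimol, because dorsal inactivation can impair object recognition at this delay and odors cannot be presumed exempt.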